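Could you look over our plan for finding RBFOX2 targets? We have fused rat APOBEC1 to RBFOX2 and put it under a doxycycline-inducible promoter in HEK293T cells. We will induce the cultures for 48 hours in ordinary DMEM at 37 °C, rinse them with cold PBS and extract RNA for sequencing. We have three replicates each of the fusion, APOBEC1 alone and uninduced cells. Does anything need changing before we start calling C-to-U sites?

Your conditions can stay as they are. Salt becomes a concern when purified APOBEC1 fusions are used in a tube or added to fixed samples. There, as little as 75 mM NaCl can suppress editing, so reactions are run near 20 mM at 37 °C. Even that finding varies among labs and needs checking with a salt series for each preparation.

Your fusion is made inside living cells, where APOBEC1 fusions do edit under normal culture conditions. Lowering the medium's salt would only stress the cultures. The cold PBS rinse is harmless because the edits have already accumulated.

Induce as planned and confirm expression by western blot, aiming for similar levels of the fusion and APOBEC1 alone. Sequence the RNA and call C-to-U changes on the transcribed RNA's strand at well-covered positions. Use the uninduced samples to exclude genomic variants and existing edits. Keep clusters that recur in all three replicates and exceed the APOBEC1-only background, then check that the known RBFOX2 motif is enriched nearby.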